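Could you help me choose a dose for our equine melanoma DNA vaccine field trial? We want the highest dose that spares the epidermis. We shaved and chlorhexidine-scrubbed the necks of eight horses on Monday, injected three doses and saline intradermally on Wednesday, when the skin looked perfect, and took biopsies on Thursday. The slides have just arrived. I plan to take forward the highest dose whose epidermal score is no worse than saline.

First examine the saline sections for ulcers. Shaving and scrubbing can leave horse skin microscopically ulcerated and inflamed three days later, however healthy it looks. If your controls are ulcerated, that damage may hide vaccine injury, and a harmful dose could pass your rule. Attribute only excess ulceration to the vaccine, and treat a tie as inconclusive. Biopsy prepared, uninjected skin and untouched skin to check the cause. Then repeat the comparison with gentle clipping, shaving only immediately before biopsy, before choosing a dose. That remedy is untested, so pilot it first.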